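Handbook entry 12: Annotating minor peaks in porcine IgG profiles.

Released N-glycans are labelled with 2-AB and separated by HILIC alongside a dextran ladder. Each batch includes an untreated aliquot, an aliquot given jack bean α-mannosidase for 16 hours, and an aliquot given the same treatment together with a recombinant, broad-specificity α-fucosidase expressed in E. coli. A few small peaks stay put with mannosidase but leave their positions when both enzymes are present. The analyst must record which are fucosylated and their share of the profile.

This pattern arises when a glycan has capped arms that mannosidase cannot attack, together with a residue that something in the fucosidase vial can remove. Ordinarily that residue is fucose. The exception comes with tissue-purified preparations such as bovine kidney fucosidase, which can carry up to about 0.2% β-N-acetylglucosaminidase. Overnight, that trace may strip terminal GlcNAc and let mannosidase consume a glycan that never held fucose. Such digests call for a separate glucosaminidase digest and a mass check.

Our fucosidase is recombinant, so no kidney enzymes have been carried along with it. Read the profiles in the normal way.

1. Convert retention times to glucose units (GU) against the ladder. This keeps drift between injections from being mistaken for digestion.
2. Overlay the untreated and mannosidase traces, and mark the peaks that remain. These have no mannose that the enzyme can readily reach, as expected for the complex glycans of IgG.
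3. Overlay the two-enzyme trace, and list the marked peaks that have moved. Both digests received the same mannosidase, so the difference is due to the fucosidase.
4. Locate each product about 0.5 GU earlier, which is the usual shift for losing core fucose. It may merge with an existing peak, so look for a matching gain in area as well as for a new peak.
5. Annotate the parent as fucosylated, and compare the product's GU with reference values. The product tells you which underlying glycan carried the fucose.
6. Add the areas of all assigned fucosylated peaks in the untreated trace, divide by its total glycan area, and multiply by 100. Digested traces are unsuitable for this because products pile onto other peaks.
7. Record the enzyme source, lot and incubation time, so that a later reader can see what the assignments rest on.

No additional digest is needed before reporting these peaks.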